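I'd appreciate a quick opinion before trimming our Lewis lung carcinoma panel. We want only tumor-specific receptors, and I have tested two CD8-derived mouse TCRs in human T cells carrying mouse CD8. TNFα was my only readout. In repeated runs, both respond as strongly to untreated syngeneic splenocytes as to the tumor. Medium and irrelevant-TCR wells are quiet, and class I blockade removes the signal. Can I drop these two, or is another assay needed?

Go ahead and drop both. TNFα becomes unreliable when it is low or absent on normal cells, because weak recognition may produce degranulation with little cytokine. In that situation you would need CD107a before clearing a receptor.

Your splenocytes already provoke as much TNFα as the tumor, so there is no hidden response to uncover. The signal is reproducible, receptor-dependent and class I-dependent, and no CD107a result would reverse it. Record both as self-reactive, without claiming toxicity in vivo, and move on to your other candidates.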